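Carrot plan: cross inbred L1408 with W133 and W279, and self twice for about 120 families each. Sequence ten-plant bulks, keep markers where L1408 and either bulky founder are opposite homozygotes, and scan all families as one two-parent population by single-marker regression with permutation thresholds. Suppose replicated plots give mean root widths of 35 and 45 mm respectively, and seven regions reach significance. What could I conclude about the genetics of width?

The key detail is that a marker is kept if either bulky founder differs from L1408. Some markers will therefore segregate in only one cross, while every family in the other is fixed for the L1408 allele. In the pooled data, those genotypes partly identify which cross a family came from.

That matters because the crosses differ by 10 mm. A marker segregating only in the W279 cross will associate its non-L1408 allele with wider roots even if no width gene is nearby. One segregating only in the W133 cross will show the reverse. With about 240 families, these false associations can be very strong. Unrestricted permutations do not protect against them, because shuffling destroys the cross difference when setting the threshold.

The seven regions therefore cannot be read as seven width loci. Some may be real, but this scan cannot say which. The cross means do suggest that W133 and W279 differ genetically for width. Rescan each cross separately, or include cross as a covariate and permute within crosses, then interpret the peaks that remain.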